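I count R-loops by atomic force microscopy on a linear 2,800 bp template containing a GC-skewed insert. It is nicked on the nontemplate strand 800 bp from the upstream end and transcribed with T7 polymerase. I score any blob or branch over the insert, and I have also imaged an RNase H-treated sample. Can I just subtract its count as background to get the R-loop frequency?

That subtraction could discard many real events. When an R-loop starts at a nick, the displaced strand can come loose and pair with itself. The resulting branch may outlast the RNA, leaving a folded flap beside a single-stranded gap. Surviving features therefore need not be background or signs of failed digestion.

Use nicked, untranscribed DNA for background, and image unnicked, transcribed DNA with and without RNase H too. Features should persist mainly on nicked, transcribed molecules. Report those separately, and establish that the hybrids are gone by loss of the S9.6 gel supershift.

To test for the gap, choose an S1 dose that hardly cuts the nicked, untranscribed sample, then add it together with RNase H. You should see more breakage than with either enzyme alone, giving a discrete 800 bp fragment and a smear near 1,800–1,900 bp. The smear is the downstream arm minus a hybrid of 100–200 nucleotides.

The imaging evidence is limited and hairpin pairing is inferred, so this cross-check is worth doing on your insert.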